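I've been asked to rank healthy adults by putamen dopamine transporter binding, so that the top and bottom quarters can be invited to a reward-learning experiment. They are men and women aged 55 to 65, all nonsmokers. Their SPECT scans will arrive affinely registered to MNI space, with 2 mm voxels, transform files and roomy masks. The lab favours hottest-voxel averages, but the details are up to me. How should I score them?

I'll be ranking people who vary in size, after a step that rescales them all. If a score responds to some incidental trait, its extremes fill up with people who are extreme in that trait. I remember that mice with better motor capacity can rank worse on gait, probably because pain shortens their steps.

Here the intruder would be head volume. Affine registration multiplies every volume by its determinant, DET, which is larger for small heads. If I took the same number of voxels from everyone, an enlarged striatum would contribute only its peak. My top quarter would be rich in small heads, and I might attribute a sex difference in learning to dopamine.

The size of the correction comes from anatomy. Striatal volume scales as intracranial volume^0.4, which leaves its registered volume proportional to DET^0.6. I'll extract DET in the native-to-template direction, with voxel-size scaling removed, and average the hottest round(1250 × DET^0.6) voxels on each side. Before sending invitations, I'll plot the ratios against DET, expecting a weaker trend than a fixed count gives, though some will remain.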